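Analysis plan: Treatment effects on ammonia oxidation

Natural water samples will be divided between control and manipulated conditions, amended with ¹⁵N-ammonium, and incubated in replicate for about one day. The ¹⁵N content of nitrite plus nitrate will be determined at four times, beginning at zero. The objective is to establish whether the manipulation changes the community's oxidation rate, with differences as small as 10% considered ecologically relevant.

Labeled product accumulates at the oxidation rate multiplied by ammonium's current ¹⁵N fraction, F, which falls as organisms regenerate unlabeled ammonium. Using initial F can therefore turn unequal regeneration into a false 10–15% effect that neither replication nor linearity exposes.

We will measure F at every sampling and calculate each bottle's rate as product ¹⁵N slope divided by time-averaged F. An effect will be accepted only if it persists in these corrected rates. Wherever only initial F is available, we will designate rates as apparent and leave the cause of any difference unresolved.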